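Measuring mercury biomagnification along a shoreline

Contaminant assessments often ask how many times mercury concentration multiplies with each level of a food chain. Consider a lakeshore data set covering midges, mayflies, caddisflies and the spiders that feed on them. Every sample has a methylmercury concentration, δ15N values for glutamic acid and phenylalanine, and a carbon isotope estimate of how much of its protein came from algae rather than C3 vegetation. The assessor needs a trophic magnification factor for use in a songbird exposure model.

The factor comes from regressing concentration on trophic position (TP), so the positions must be right first. The usual amino acid equation credits one level for every 7.6‰ gained in D, the δ15N of glutamic acid minus that of phenylalanine. A spider seems to gain just 1.9‰ over its prey and is therefore plotted roughly 0.75 levels too low. When spiders top the sampled chain, this compresses the trophic axis and can greatly distort the factor.

Begin with each sample's algal fraction, f, and calculate its baseline as β = 3.4f − 8.4(1 − f). Then treat the two groups separately:

Insect TP = 1 + (D − β) / 7.64

Spider TP = 2 + (D − β − 1.89) / 7.64

Regress log10 concentration on TP, and raise 10 to the slope to obtain the factor.

Support for the 1.89‰ term is limited. Vary it with a standard deviation of 1.39‰ when propagating errors through the regression, and confirm that spiders fall about a level above their diet. Their positions will remain somewhat low wherever they eat other spiders.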